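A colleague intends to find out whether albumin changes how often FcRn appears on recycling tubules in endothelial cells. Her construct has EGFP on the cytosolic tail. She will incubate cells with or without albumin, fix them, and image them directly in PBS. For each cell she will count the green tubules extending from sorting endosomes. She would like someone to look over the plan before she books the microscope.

The plan is sound. The thing to ask of any fixed-cell experiment with this construct is whether the conclusion depends on green being absent from lysosomes. In unpermeabilized HMEC-1 cells, FcRn-EGFP can be undetectable in lysosomes that hold its antibody ligand, although permeabilized cells show it in LAMP-1-positive late endosomes/lysosomes. Someone arguing for recycling from dark lysosomes would therefore need that second preparation.

She, however, is counting visible receptor on recycling tubules. A tail tag on a tubule projects into the cytosol, out of reach of both the acid in the lumen and the proteases in lysosomes. Fixation alone is enough to see it, and neither saponin nor a LAMP-1 stain would help answer her question.

The ordinary precautions apply. She should fix both groups in the same way, keep the acquisition settings constant, define a tubule before looking at the images, and count without knowing the treatment. She can book the microscope and run the experiment as written.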